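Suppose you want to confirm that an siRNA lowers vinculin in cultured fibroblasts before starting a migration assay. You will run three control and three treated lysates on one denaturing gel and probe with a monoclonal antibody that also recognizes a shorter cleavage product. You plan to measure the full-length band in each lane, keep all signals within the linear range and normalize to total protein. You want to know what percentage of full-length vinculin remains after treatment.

**1. When can band intensities mislead even with correct loading and exposure?**

They can mislead when one form of a protein is compared with another, as in calculating percent cleavage. In digests of purified junctophilin-2, an antibody can show the intact protein strongly and some fragments weakly, although each contains the whole epitope. Ratios between forms therefore need checking against an antibody-free measurement, such as a Coomassie stain.

**2. Does this knockdown measurement need that check?**

No, it does not. Full-length vinculin is being compared with full-length vinculin. However efficiently that form is detected, the same factor applies to control and treated lanes and cancels in their ratio. The shorter product never enters the calculation.

**3. How should you calculate the result?**

Subtract background from each full-length band and divide by that lane's total-protein signal. Then calculate percent remaining = 100 × mean treated value / mean control value. Report this figure with the variation among replicates, and use it to judge the knockdown as planned.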